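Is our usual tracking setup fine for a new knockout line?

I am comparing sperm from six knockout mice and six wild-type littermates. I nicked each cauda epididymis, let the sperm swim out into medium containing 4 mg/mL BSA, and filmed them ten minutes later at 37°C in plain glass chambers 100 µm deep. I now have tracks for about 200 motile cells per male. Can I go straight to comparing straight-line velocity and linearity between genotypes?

Yes, you can. The time to worry about plain glass is when mouse sperm have been ejaculated, which includes sperm recovered from the uterus shortly after mating. Roughly three quarters of those cells stick by their heads when fresh, even with BSA present, probably because accessory gland secretions change their surface. Their tails keep beating, so a tracker may accept them as motile and understate forward speed. Such samples need a nonadhesive coating that has been checked with fresh ejaculated sperm.

Yours came directly from the cauda epididymis and never met those secretions. In medium with albumin, usually fewer than one in ten epididymal sperm stick, so your preparation gives you no reason to coat the chambers or film again.

Do your normal check that the tracks follow the cells correctly. For each track, calculate linearity as straight-line velocity divided by curvilinear velocity. Then summarize straight-line velocity and linearity for each male, and compare the six knockouts with the six controls, treating the animal as the unit of replication.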